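Scattered fluorescent dots in a yeast cell are easily misread as a fragmented vacuole. They may simply be the dye FM4-64, still travelling towards that digestive compartment. As cultures stop growing, the journey lengthens from half an hour to several hours, for reasons unknown.

A biochemist can be fooled too. Mixed with oxidised heme, a TANGO2-family protein may need hours to develop the absorbance peak that signals binding, so a scan timed for ordinary binders finds nothing. The mechanisms differ, but each observer has allowed only as long as a brisker case would need.

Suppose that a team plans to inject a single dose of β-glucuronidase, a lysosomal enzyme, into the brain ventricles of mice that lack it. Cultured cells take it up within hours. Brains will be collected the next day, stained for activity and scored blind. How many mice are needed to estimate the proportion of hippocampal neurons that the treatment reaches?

Here again, a quick system lends its timetable to a possibly slower one, where lateness would be scored as absence. The cultured cells resemble the growing yeast, and the next-day stain the premature scan. If neurons lag, extra mice will only make an underestimate more precise.

There are grounds for suspicion. Limited evidence on another lysosomal enzyme, β-galactosidase, puts staining mainly around vessels a day after injection, and in hippocampal neurons only at 48 hours. β-Glucuronidase may keep different hours, so the sample size should wait for a pilot, with a few mice each at 48, 72 and 96 hours. The team should score neurons apart from vessels, go later if only vessels stain, and calculate numbers from the variation between animals at a time when neurons are clearly positive.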